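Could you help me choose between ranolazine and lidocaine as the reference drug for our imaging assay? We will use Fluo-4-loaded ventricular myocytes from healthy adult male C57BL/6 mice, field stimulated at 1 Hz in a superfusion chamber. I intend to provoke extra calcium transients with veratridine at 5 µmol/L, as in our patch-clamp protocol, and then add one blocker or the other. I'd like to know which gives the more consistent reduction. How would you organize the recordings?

Start the veratridine at 20 nmol/L. In intact mouse myocytes paced as yours will be, that triggers transients between stimuli within minutes, and sodium channel blockers reduce them. Your patch-clamp dose serves for measuring the current itself, but the dose that disturbs a beating cell need not match it. Higher doses appear to cause irreversible calcium overload and hypercontracture, so both drugs could look useless simply because the cells are beyond rescue.

1. Choose cells with regular transients and no unpaced events, and assign each to ranolazine or lidocaine. Test both drugs within each isolation.

2. Record a baseline, pacing at 1 Hz and imaging at 20 Hz.

3. Superfuse 20 nmol/L veratridine for more than two minutes and record again.

4. Switch to veratridine plus the assigned blocker, also for more than two minutes, and record.

5. Remove the blocker while keeping veratridine flowing, allow more than two minutes again, and see whether the events return. Their return helps separate a drug effect from a cell that was fading anyway.

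6. For each period, count the peaks that do not coincide with a stimulus during the final 50 seconds. Compare each cell's count in blocker with its count in veratridine alone. Expect a reduction, which need not reach zero.

The dose at which overload begins isn't established, so let your own cells guide any adjustment. If you still want 5 µmol/L, first run it alongside 20 nmol/L and vehicle in a few separate cells from the same isolations, for the full length of the protocol. Count unpaced events and hypercontracted cells, and keep a dose that sustains events above vehicle while the cells survive.

Use that one dose for both arms, and adopt as your reference the blocker that lowers the count more consistently, with events returning on its removal.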